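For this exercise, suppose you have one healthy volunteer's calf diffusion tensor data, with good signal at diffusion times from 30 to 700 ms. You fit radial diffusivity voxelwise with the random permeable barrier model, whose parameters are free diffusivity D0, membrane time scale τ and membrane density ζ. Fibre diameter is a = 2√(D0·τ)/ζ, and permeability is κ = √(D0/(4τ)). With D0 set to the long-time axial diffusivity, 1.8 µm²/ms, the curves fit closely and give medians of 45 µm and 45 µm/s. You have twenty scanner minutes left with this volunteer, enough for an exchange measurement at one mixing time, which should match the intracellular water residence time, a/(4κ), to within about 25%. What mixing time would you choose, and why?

The arithmetic gives 45 µm divided by 180 µm/s, or 250 ms. Before we spend the scan on that, let's follow the water and see whether the fit has measured what we think.

In its first few milliseconds, a molecule moving across a fibre meets myofilaments, reticulum and mitochondria. From what I know of muscle, these hinder radial motion more than axial motion. By our first point at 30 ms, that slowing is largely complete, so the water approaches the sarcolemma with a diffusivity probably below 1.8. The model has only membranes to explain any shortfall, and would respond by packing them closer together. It must then make them leakier to match the late points. Both changes shorten the residence time.

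Could D0 cancel out? Substituting gives a/(4κ) = τ/ζ, which looks safe, but τ and ζ were both fitted with D0 fixed. The close fit is little comfort either, since we never sample the early times when the curve approaches D0. Noise I can set aside, given the good signal.

So does the bias exceed 25%? Your parameters imply τ near 220 ms and ζ near 0.9, with radial diffusivity of roughly 1.45 at 30 ms and 1.15 at 700 ms. Suppose the appropriate D0 were 1.6. The early drop attributed to membranes falls from about 20% to 10%, which roughly doubles the diameter. With half as many barriers, permeability must roughly halve to preserve the late value. An 11% change in D0 has multiplied the residence time by three or four. That is only an endpoint estimate, but even 1.7 would put 250 ms outside your tolerance.

I'm therefore fairly confident that 250 ms is too short, though much less sure by how much. While the sequence is loading, refit the muscle-averaged radial curve with D0 free, which should take seconds, and use its τ/ζ if it is tightly constrained. Otherwise I would run at about 600 ms, accepting that these data cannot guarantee a match within 25%.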